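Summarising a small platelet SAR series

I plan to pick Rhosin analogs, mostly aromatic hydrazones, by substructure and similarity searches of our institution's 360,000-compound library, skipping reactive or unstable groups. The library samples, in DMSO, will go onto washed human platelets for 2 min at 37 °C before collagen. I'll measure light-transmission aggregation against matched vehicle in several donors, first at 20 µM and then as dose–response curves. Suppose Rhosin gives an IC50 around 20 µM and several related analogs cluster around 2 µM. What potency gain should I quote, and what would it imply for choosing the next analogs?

Let's put 20 µM over 2 µM on the board, which gives ten, or one log unit. Before we attach that number to structures, we should ask whether the tubes contain what their labels say. Stored DMSO takes up water, hydrazones can hydrolyse, and libraries contain occasional misidentified samples.

What would it take to invent this gain? Simple loss of compound makes an analog look weaker, so the analogs would need to be tenfold more concentrated than labelled, or several would need to contain a much more active contaminant. Alternatively, our Rhosin would have to be about 90% degraded. Conjugated aromatic hydrazones are generally fairly stable, and we have excluded the obviously unstable groups. One bad sample is plausible, but several related compounds converging on 2 µM by that route is much less so. Checking Rhosin and the leads by LC-MS, and retesting fresh solid, is ordinary confirmation as we advance them.

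Next we ask what the IC50 measures. With two minutes of preincubation in intact platelets, it combines entry into the cell, free concentration and action on the target. Better uptake could therefore supply some of the gain, as could another target. The functional improvement would still be real, but we could not call it tenfold tighter binding to RhoA.

We should quote roughly tenfold greater potency than Rhosin against collagen-induced aggregation of washed human platelets, about 2 versus 20 µM, stating the collagen dose and incubation time. For the next round, we keep the features shared by the potent cluster, compare them with close inactive neighbours, and vary one ring or substituent at a time. We treat differences under about twofold within the cluster as ties, breaking them by solubility and lower lipophilicity, and test RhoA activation in the best one or two.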